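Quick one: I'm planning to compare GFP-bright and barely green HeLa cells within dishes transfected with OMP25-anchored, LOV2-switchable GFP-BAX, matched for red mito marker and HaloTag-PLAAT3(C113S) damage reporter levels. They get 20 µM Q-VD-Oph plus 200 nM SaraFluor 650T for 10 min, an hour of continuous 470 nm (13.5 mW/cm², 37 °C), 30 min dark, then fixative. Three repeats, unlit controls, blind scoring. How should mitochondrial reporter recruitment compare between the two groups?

Blue light undocks the Jα helix of LOV2, freeing the anchored BAX to permeabilize the outer mitochondrial membrane. Catalytically dead PLAAT3 then gathers on the damaged membrane without digesting it, while Q-VD-Oph blocks the downstream caspases and keeps the cells in place for scoring. GFP brightness therefore tells you roughly how much switchable BAX each cell has.

Your light dose comes to about 49 J/cm², enough to make me consider whether illumination alone could recruit the reporter. To erase the difference, though, it would have to rupture mitochondria in cells with hardly any BAX, and at this intensity mild oxidative stress is much more likely. Both groups share the same dish, light and dye, and the extra GFP and LOV2 in bright cells are poor photosensitizers.

I'd expect clearly more recruitment in the GFP-bright cells, with Halo signal forming puncta or rings on mitochondria. It should stay mostly diffuse in their barely green neighbours, and in both groups without light, apart from occasional leaky activation in the highest expressers.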